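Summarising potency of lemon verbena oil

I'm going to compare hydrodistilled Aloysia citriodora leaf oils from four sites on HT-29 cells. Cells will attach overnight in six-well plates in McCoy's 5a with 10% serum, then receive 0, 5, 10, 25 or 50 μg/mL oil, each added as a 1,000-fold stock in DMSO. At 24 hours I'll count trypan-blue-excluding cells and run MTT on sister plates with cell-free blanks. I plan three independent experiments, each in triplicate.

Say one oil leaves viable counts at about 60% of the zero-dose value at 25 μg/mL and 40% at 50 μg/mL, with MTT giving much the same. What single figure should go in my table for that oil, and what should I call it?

Enter about 35 μg/mL and call it the 24-hour IC50 for viable cell number, defined as the concentration that reduces the viable count to half that of the vehicle control.

Your results bracket 50%, which lies midway between 60% and 40%. On the usual logarithmic dose scale, the corresponding concentration is the geometric mean of 25 and 50, or roughly 35 μg/mL. For the final table, average the triplicates, estimate an IC50 within each independent experiment, and report the mean and standard deviation of those three values. Two significant figures are enough. The agreement with MTT supports the estimate and can go in a footnote.

DMSO can inhibit cells, but a 1,000-fold stock leaves only 0.1% in the medium, which HT-29 cells tolerate well over 24 hours. Appreciable inhibition generally takes something nearer 1% or more. Because every dose comes from its own 1,000-fold stock, the solvent is also constant across doses and oils, so it cannot explain the fall from 60% to 40%. With the zero dose receiving the same addition, any slight effect is already in your baseline.

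IC50 is the appropriate name because a lower viable count can reflect slower division, cell death or both. LC50 would claim that half the cells were killed, and GI50 conventionally requires a count at the time of dosing. A suitable column heading is “IC50 (μg/mL), 24 h, trypan blue viable count”.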